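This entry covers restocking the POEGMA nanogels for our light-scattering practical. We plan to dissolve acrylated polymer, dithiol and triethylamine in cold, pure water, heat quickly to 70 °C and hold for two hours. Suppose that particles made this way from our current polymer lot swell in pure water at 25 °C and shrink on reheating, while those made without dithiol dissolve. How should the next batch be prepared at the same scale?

1. Keep the aqueous procedure. With lightly acrylated POEGMA bearing oligo(lactic acid) side chains, it yields particles that dissolve on cooling, which calls for dripping the reagents from THF into hot water. Our particles swell reversibly while their control dissolves, so they already qualify as dithiol-crosslinked.
2. Mix cold, heat quickly and hold at 70 °C for two hours. Use pure water, since salt enlarges the aggregates.
3. Record the usual cooling and reheating sizes beside the control to document the batch, then release it for the practical.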